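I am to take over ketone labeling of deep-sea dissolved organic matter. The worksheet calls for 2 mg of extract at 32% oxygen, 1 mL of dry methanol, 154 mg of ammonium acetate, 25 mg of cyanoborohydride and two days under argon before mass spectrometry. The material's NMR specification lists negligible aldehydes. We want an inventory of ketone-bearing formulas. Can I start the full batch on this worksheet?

Aldehydes would also take the label, but there are too few here to matter.

The quantities give me pause. With 0.04 mmol of oxygen per vial, they amount to 50 equivalents of ammonium and 10 of hydride, a big push with no gentler comparison. Formation steps often work best partway up their range and get worse towards the top. I think of polymer particles made in an oil-in-water emulsion, where large pores appear only in a narrow band of oil content. Above it they become fine again, possibly because the pore-forming ingredient has time to leak out.

If my reagents behave like that oil, I'll make fewer amines, drop real ketones from the inventory, and use up scarce extract doing so. In river organic matter, going from 10/2 to 50/10 does cut nitrogen-containing signal by about half. The cause is unknown, so for marine material I have only grounds for suspicion.

The batch can wait for a pilot. I'll centre it on 31 mg of ammonium acetate, with 5 mg of cyanoborohydride added 30 minutes later, and include a fifth of that dose, the worksheet dose and reagent-free controls, all in duplicate. Acidification goes in the fume hood because of hydrogen cyanide. I'll adopt the dose that maximises both nitrogen-containing signal and extracted nitrogen. Should conversion still disappoint, I'll hold that dose and try 168 hours, checking whether I can afford the carbon loss.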